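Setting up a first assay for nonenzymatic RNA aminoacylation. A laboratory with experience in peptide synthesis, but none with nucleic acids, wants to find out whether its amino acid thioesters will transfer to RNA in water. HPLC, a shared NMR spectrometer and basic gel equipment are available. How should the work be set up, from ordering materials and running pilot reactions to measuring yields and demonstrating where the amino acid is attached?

Start with a plain nucleoside, where HPLC and NMR can establish both yield and attachment site, then move to short RNA. Adenosine reacts much like RNA's terminal residue, and its 5′-hydroxyl barely competes. AMP risks a false negative, probably because its phosphate monoester raises the diol's pKa. This may not hold everywhere, so compare both in your pilot.

1. Order adenosine, 2′-deoxyadenosine, AMP, MES, nuclease-free water and a fluorescently 5′-labelled RNA of about ten nucleotides, plus its complement, an unlabelled copy and versions ending in 2′-deoxy and 3′-phosphate residues. Use gloves and RNase-free plastics.
2. Try 20 mM adenosine (2 mM if solubility is limiting) with 200 mM fresh, N-deprotected thioester in 500 mM MES at room temperature, adjusting to pH 6.5 after mixing. Include deoxyadenosine and thioester-free controls, and sample at 2, 6 and 24 hours.
3. Quench to pH 3 and chill, since the esters hydrolyse readily. Use an aqueous-compatible C18 column with 0.1% formic acid, integrating at 260 nm. Expect modest yields, and sum the interconverting 2′ and 3′ esters and any bis-ester.
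4. Confirm attachment through downfield ribose proton shifts and an HMBC correlation to the ester carbonyl. Send a sample for mass spectrometry.
5. Repeat with 1 to 10 µM RNA, annealed to its complement to suppress acylation of internal 2′-hydroxyls. Before loading, free the labelled strand with excess unlabelled copy. Quantify the slower band on a cold 20% polyacrylamide urea gel in pH 5 sodium acetate, without heating samples. Ordinary TBE gels hydrolyse the ester.

Terminal diol attachment is convincing when the band disappears at pH 9, is greatly reduced in duplexes with either modified end, and represents RNA protected from periodate oxidation. Without a fluorescence imager, use ion-pair HPLC instead.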